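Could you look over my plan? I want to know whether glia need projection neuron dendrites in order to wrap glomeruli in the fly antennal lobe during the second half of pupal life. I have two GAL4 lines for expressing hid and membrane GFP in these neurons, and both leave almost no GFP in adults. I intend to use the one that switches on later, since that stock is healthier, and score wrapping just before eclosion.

Choose the line by what remains during wrapping. Hid must accumulate, neurons must die and debris must be cleared, so about half the membrane signal may persist two days after onset. Lines that match in adults can therefore offer glia very different surfaces.

Image both lines and controls without hid at the start, middle and end of wrapping. In matched regions, calculate R = mean GFP / mean neuropil counterstain, then loss = 1 − mean R(ablated) / mean R(same-stage controls). Take the line that leaves least while preserving the lobe. My estimate comes from limited optic lobe evidence, so trust your own time course.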